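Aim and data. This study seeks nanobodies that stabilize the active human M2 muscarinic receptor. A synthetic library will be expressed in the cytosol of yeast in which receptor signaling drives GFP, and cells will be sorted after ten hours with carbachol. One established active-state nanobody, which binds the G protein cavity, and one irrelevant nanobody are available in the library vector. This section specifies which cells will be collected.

Gate direction will be fixed after titrating carbachol on both controls. At zero and maximal agonist, we will calculate (benchmark − background)/(irrelevant − background). If only the maximal ratio exceeds one, we will collect bright cells and counter-sort for normal baseline without agonist. If it falls below one, we will collect dim cells. Binding site cannot settle this, because some cavity binders inhibit, whereas others raise maximal output twofold to over tenfold without raising baseline, apparently by chaperoning receptor to the surface. That enhancement rests on limited evidence and will not be assumed for M2.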